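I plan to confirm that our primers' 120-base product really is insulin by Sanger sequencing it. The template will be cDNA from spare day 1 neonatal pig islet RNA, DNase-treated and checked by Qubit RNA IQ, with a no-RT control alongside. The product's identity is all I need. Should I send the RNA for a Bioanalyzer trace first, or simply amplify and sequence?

Genomic DNA would be most people's worry, but your DNase step and no-RT control cover it.

What catches my eye is an indirect quality score vouching for vulnerable material, since such scores can miss real damage. Islet RNA this early should be presumed degraded, and IQ can look fine even when amplification is poor. In an expression study, that hidden shortage of template would be mistaken for low transcription.

That error requires a conclusion about quantity, however, and yours concerns identity. Your RNA may well be fragmented, but cutting some molecules doesn't rewrite the survivors. At worst you would get too little product to read, and breakage cannot make an unrelated product read as insulin.

Take the second route. Amplify as usual, confirm a single band with a blank no-RT lane, sequence it from both ends, and align the reads to the pig insulin transcript.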